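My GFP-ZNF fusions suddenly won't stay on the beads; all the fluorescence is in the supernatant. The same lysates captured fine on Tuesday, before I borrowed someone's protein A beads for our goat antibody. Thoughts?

It's almost certainly the beads. Protein A binds goat IgG poorly, so the antibody is probably sitting in the supernatant along with your fusions.

Go back to Tuesday's beads or use protein G or A/G. About 2 to 5 µg of antibody per 25 µl of magnetic bead slurry, for one to two hours at 4°C, is a good start. GFP nanobody beads also work, as does a rabbit anti-GFP with the borrowed protein A.

Keep those supernatants cold, because adding protein G beads directly should recover the complexes and confirm the diagnosis. If that fails, try a fresh antibody aliquot and run an anti-GFP western to check that the fusions have survived storage, since cleaved GFP still fluoresces.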